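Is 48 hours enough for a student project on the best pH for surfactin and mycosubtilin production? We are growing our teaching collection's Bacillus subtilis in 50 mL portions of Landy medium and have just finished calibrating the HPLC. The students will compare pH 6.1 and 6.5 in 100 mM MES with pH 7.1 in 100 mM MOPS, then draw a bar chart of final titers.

Go longer, but fix the buffer first. MES at 100 mM can reduce both products severalfold, so your chart could show a buffer effect labeled as pH. Use 100 mM MOPS alone at every level, add unbuffered flasks, and accept more drift, especially from 6.1. Track pH, biomass and both titers every 12 hours for at least 72, since surfactin can surge after day two while mycosubtilin may peak and drop. Support for the MES effect is limited, so students could test it with an extra MES set at 6.5.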